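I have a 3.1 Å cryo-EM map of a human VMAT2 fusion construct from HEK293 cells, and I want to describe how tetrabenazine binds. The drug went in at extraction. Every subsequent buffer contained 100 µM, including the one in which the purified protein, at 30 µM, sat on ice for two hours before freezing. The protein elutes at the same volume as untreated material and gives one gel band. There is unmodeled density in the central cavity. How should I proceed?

Fit tetrabenazine into that density and refine it as you would any ligand. Your preparation needs no additional dosing.

A tight inhibitor can be missing when it is supplied only during extraction and the protein then passes through drug-free columns. It may never bind in the lysate, or it may be lost along the way. Your purified transporter, however, spent two hours with about a threefold excess of drug and was frozen in that solution. You also have no size shift or extra bands to suggest a captured host complex.

Work through the ordinary steps.

1. Build and refine the protein first, leaving the cavity empty. Let the map determine the conformation, and place the surrounding side chains carefully so that their density is not assigned to the drug.

2. Confirm that the remaining feature appears in both half maps and persists under different amounts of sharpening. Check the local resolution at the pocket.

3. Generate restraints for the appropriate stereoisomer, try the plausible orientations, and refine each with the protein.

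4. Judge the poses by their fit to the density, their geometry, and their contacts. Make sure that a detergent or lipid fragment does not explain the shape better, and report any ambiguity in orientation.

5. Compare the conformation with independent VMAT2 structures to see whether the fusion has distorted it.

6. Describe the contacts that the map supports, and deposit the model and half maps with the drug concentration stated in your methods.

Experience with ligand retention is mixed across laboratories, and no concentration guarantees a full site, so let steps 2 and 4 be your check. If the density passes them, report the structure as tetrabenazine-bound.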